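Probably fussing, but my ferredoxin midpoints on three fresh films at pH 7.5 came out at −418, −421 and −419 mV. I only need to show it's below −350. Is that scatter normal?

Yes, that scatter is normal, and a 3 mV spread across fresh films is very good. Your mean is −419 mV with a standard deviation of about 1.5 mV, which puts you 69 mV beyond your threshold. You don't need more films.

Just make sure both numbers are on the same reference scale, since Ag/AgCl and SHE differ by about 200 mV. Then report −419 ± 2 mV (mean ± SD, three films) at pH 7.5, along with the reference and temperature.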